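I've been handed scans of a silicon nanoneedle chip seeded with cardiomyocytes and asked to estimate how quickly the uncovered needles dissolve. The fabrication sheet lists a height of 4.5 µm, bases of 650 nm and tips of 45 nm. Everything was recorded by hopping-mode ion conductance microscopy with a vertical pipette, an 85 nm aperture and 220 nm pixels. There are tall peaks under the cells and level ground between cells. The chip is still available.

My usual move would be to model tip broadening and treat any missing height as dissolved silicon. That assumes every surface stops the pipette. It only stops when the current falls to the setpoint, though, and a wall parallel to it hardly affects the current. It could travel past a whole needle. The peaks under cells may show simply because membrane makes a wider target.

I'll check detectability first. The wall angle is arctan[(base width − tip width)/(2H)], with H the height, giving arctan(605/9000), or about 4° from vertical. The apex is smaller than the aperture and about a fifth of a pixel. I should expect level ground even if nothing has dissolved, so these files can't give me a rate. Denser pixels would sample tips better but leave the walls just as hard to sense.

What I need is an opening that faces the walls more directly. I'll tilt the pipette and hopping axis together to θ = 33° above the substrate. That should also leave room for a water-immersion objective to find cells on the opaque chip.

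For isolated needles, hops must exceed H/sin θ, about 8.3 µm, so I'll start at 10 µm and allow more over tall cells. Shadows will stretch H/tan θ, about 6.9 µm, which means rotating the chip to see the far faces.

The raw needles should resemble steps. Before measuring, I'll correct the slope and rotate into substrate coordinates. With w pointing back along the pipette and u perpendicular and upward, height is w sin θ + u cos θ. Noise may rise, so I'll measure it on a calibration grid at this angle.

This explanation rests on little evidence, with no established cutoff angle and sideways contact still possible. I'll scan a fresh array both ways using my own aperture, setpoint and pixel size, then check spacing, shape and damage by electron microscopy. Once I can recover needles that I know are there, I'll follow their heights over time.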